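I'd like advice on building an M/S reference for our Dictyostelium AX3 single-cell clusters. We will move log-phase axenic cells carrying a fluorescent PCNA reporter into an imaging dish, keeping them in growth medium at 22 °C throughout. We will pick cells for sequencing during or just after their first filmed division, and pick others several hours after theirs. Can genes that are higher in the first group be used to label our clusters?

Yes, they can. A first division calls for care when it follows release from cold shock. In that design, cytokinesis markers from unsynchronized AX3 cells are enriched for genes peaking 5–7 h after release, ahead of the second division, and the first run-up can be a poor match. Your cells stay at growth temperature and are never arrested. Their first filmed division is an ordinary one that happens to come first in the movie, so waiting for another would gain you nothing.

Record each cell's PCNA pattern and time since division, and lyse it promptly after picking. Process both groups together so that stage is not confounded with batch. Find the genes significantly higher in the M/S cells than in those picked later, then test each cluster's markers for overlap with that set by a hypergeometric test, using genes detected in both datasets as the background. Confirm that the matching cluster carries mitosis or cytokinesis annotations. Go ahead with the first filmed division as your reference.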